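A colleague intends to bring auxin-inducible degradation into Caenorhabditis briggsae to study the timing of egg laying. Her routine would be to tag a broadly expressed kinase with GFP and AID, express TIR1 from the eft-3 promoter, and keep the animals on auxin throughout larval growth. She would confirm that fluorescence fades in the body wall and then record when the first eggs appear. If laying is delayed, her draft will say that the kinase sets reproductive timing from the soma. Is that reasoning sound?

A delay would reflect every tissue that loses the kinase, including those she never photographs. In C. elegans, long auxin exposures with eft-3p::TIR1 can strip a target from germ cells too. Labs differ in what they find, and in C. briggsae this is a risk that she needs to test. She should quantify germ-cell GFP after her full treatment, alongside untreated animals and tagged animals with no TIR1. Preserved signal, together with somatic loss, would support her sentence. If the signal falls or is unreadable, she should report the delay without naming a tissue.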